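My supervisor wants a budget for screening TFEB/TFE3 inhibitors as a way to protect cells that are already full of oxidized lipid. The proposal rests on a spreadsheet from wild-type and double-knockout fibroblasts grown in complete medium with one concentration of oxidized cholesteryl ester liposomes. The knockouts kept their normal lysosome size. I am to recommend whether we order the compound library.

Before we spend anything, I need to know whether the lipid got in. Fed double knockouts may take up less, with weaker dextran labeling and no measurable cholesterol gain from liposomes. Blocking entry would not remove lipid already inside. Labs differ on this deficit, so I will test for it.

Across doses and times, I will measure cholesterol per milligram of protein in washed cells and subtract vehicle values. Then I will dose each line to the same gain. Protection that persists supports the screen, whereas protection that vanishes suggests failed delivery.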